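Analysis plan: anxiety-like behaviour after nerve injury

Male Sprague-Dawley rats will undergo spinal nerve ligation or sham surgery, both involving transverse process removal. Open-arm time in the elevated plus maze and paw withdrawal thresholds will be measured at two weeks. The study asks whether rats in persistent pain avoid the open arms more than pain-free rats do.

Include an age-matched naive group, and compare its above-threshold responses with those of shams before describing shams as recovered. Threshold testing overlooks the hyperalgesia present in at least some young male Wistar shams at this interval. Because other laboratories' results are mixed and our strain differs, we will test for it directly.

At baseline and after the maze, every rat will receive ascending plantar filaments (0.008 to 100 g, five applications each, at least 5 s apart). Coded videos, cropped to exclude backs, will be rated 0 (no response), 1 (slight contraction only), 2 (withdrawal), 3 (moving away) or 4 (licking or biting).

The outcome will be the change in area under the mean score-force curve, above both preoperative threshold force and score 1.2. Decreases will remain negative to avoid inflating means.

Recovery on this outcome requires high ligated scores and an upper sham-minus-naive confidence limit below a margin derived from naive retest variability. Failing that, we will designate shams as surgical controls only and report open-arm time against each control group separately.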